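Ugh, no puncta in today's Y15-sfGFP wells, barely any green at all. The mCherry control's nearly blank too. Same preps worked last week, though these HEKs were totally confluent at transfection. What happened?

Most likely the transfection failed because the cells were too confluent. Crowded HEKs divide less and take up and express plasmid poorly. With mCherry nearly blank too, there's no reason to suspect Y15, which needs decent expression to form puncta.

Reseed from a healthy, subconfluent flask and transfect at 60 to 80% confluence. For a 24-well plate, try 100,000 to 150,000 cells per well the day before, then 500 ng DNA with 1 to 1.5 µL Lipofectamine or 1.5 µg PEI. Seed two densities so that one is right on the day, and image at 24 and 48 hours.

The next suspect is the transfection mix, through tired reagent or serum present during complex formation. Make complexes in Opti-MEM or plain DMEM, and include an mCherry well using a labmate's working reagent. If only that well lights up, replace yours. If everything stays dark, test for mycoplasma and thaw an early passage. The preps worked last week, so I wouldn't remake them.

Before tossing today's plate, look at a known fluorescent sample with the same settings to exclude a lamp or shutter problem. Another day may give you a few positive cells, but I'd seed the repeat now.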